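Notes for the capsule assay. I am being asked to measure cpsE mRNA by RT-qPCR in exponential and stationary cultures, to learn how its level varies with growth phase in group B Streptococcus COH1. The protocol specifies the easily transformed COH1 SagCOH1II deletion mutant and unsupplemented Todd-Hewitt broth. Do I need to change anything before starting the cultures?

This substitution would matter for nanR, which falls without SagCOH1II methylation. That is why BM110, a natural noncarrier, makes a poor CC17 baseline for that gene. I would also reconsider if we were adding sialic acid, which exposes further differences in the mutant.

But my target is cpsE in plain broth, where the deletion alters only nanR and one gene in the system's own operon. Both cpsE and my normalizer, gyrA, are unaffected. I'll use the mutant, keep the harvest OD600 consistent for each phase, and follow the protocol as written.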